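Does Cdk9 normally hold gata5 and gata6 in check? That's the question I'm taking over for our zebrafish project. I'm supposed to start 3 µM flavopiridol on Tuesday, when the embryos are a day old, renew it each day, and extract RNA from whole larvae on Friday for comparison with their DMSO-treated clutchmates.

A Friday-only result could have me calling Cdk9 a repressor from larvae whose polymerase II Ser2 phosphorylation is back to normal. It recovers by then on this regimen. Both gata5 and gata6 sit at control levels after a day and rise afterwards, so a late increase doesn't show that Cdk9 represses them.

I need RNA and phospho-Ser2 on Tuesday, about three hours in, and again on Friday, each against clutchmates of that age. Wednesday won't substitute, even with a good blot: colon cancer cells on other CDK inhibitors restore MCL1 mRNA within a day while phosphorylation is still down. I'll also probe total polymerase and make sure the drug spares my reference transcript.

Without any fall in phosphorylation, I must get inhibition working first. A rise confined to Friday goes down as a consequence of days of exposure, cause unassigned. For direction, the earliest clearly inhibited sample seems my best starting point. Given flavopiridol's other targets, I'll follow with a cdk9 knockdown and measure its depth by blot. Tuesday's collection goes on the calendar now.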